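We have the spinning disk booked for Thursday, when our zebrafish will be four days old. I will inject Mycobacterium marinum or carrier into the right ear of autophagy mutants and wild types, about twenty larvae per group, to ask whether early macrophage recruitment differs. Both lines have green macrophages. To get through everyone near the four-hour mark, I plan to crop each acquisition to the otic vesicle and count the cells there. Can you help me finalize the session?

Widen the acquisition, because you cannot recover cropped tissue afterwards. In four-day-old larvae, recruited macrophages tend to gather around the vesicle and enter it less readily than at three days. Tight images could make both genotypes look unresponsive.

Before Thursday, run a pilot on four-day-old wild types given bacteria or carrier. Measure macrophage density at increasing distances from the vesicle wall, and take the distance where the two profiles converge as your fixed margin. Follow a few fish from one to five hours after injection to see that this margin captures the gathering cells. The pattern has only been described qualitatively, so there is no standard width to borrow.

On Thursday, image beyond that margin in both width and depth. Tally vesicle and margin cells separately, then add them for your main readout. Subtract each genotype's average carrier total from its average infected total, and check that modest changes to the margin leave the comparison intact.

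Alternatively, move the session to Wednesday. At three days old, your vesicle-only count is suitable.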